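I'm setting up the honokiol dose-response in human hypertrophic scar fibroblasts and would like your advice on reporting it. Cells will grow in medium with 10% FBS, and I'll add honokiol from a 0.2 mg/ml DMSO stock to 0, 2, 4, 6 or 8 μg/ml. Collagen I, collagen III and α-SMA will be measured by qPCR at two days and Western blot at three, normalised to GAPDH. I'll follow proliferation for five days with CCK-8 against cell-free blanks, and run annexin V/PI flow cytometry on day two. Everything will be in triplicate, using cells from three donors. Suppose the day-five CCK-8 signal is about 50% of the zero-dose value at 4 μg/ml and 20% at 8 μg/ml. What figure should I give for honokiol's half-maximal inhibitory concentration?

The tempting reading is 4 μg/ml, or about 15 μM, but I first want to see what else goes into the wells. The stock is only 200 μg/ml, so reaching 2, 4, 6 and 8 μg/ml means adding 1, 2, 3 and 4% DMSO. The zero-dose wells, as described, receive none.

Is that enough to matter? Fibroblasts generally tolerate about 0.1%, and often 0.5%. Five days at 2% can slow growth substantially, and 4% is likely to cause severe arrest or toxicity. The solvent could therefore account for much of the fall to 50% and 20%. Honokiol may well be active at these concentrations, but it rises in exact proportion to DMSO, so the curve cannot separate them. Cell-free blanks don't help, since they contain no cells to respond. DMSO at these levels can also alter collagen and α-SMA expression and apoptosis, so those readouts share the problem, and GAPDH normalisation won't remove it.

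I also wonder whether honokiol, being phenolic, could reduce the CCK-8 reagent directly. At 30 μM or less I would expect little effect, and drug-containing blanks would cover it.

I wouldn't report a honokiol IC50 from this design. The 4 μg/ml figure describes honokiol plus 2% DMSO, and honokiol's own value is probably higher, possibly beyond the tested range. I would make an 8 mg/ml stock, about 30 mM, and hold DMSO at 0.1% in every well, including the zero dose. A 20 mg/ml stock would extend the range to 20 μg/ml at the same solvent level. If the original plates have already been run, a DMSO-only series at 1–4% would show how much the solvent contributed. I would then fit each donor's new curve against its vehicle control and report the result as a day-five CCK-8 IC50 in 10% FBS.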